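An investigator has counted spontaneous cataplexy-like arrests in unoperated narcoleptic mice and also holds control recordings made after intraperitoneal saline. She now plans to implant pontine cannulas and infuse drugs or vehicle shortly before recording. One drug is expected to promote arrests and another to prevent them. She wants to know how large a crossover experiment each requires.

**1. What control rate should she expect?**

She should start at about 5% of the unoperated rate, often below one arrest in three hours, and check 2% and 10%. Implantation plus infusion can nearly abolish the behavior. Intraperitoneal saline spares it, so both existing datasets would mislead her, even if halved.

**2. Which drug can she realistically test?**

She can test the promoter, if its effect is large. For 80% power at two-sided 5% significance, use n = 7.85 × [1/m + 1/(Rm)] / (ln R)², with m the total expected vehicle count per mouse and R the rate ratio. At m = 0.6, a fourfold rise takes about nine mice, while a halving takes 82, before allowing for extra session variability. Testing the preventive drug calls for a higher vehicle rate first.

**3. How can she check her assumption?**

Because the supporting evidence is narrow, she should record pilot animals preoperatively, after recovery without infusion, and after vehicle. This distinguishes implant effects from infusion effects, and the last count replaces her assumed rate.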